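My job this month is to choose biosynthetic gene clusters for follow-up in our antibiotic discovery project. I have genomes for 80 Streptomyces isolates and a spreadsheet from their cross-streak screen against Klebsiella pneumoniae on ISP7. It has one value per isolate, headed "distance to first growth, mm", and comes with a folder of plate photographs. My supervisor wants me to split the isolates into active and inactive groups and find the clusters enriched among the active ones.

The enrichment depends on the labels, and I can't yet trust the zeros. On ISP7, Klebsiella can grow against a Streptomyces band while being suppressed farther along. Distance to first growth misses that paradoxical zone. Real producers would land in my inactive group, weakening the very associations I want. I need to rebuild the labels before touching the genomes.

1. I will check that the photographs show entire streaks, a scale and producer-free controls on ISP7 of the same age. The controls must be evenly grown from tip to tip.
2. Where those are missing, or a small loop was dragged outward, I will request new plates. These need a 0.5 McFarland suspension swabbed uniformly in full-length streaks about 2 cm apart, with both ends marked and identical replicate controls. Until then, those isolates are unscored.
3. I will reread every streak, zeros first, dividing it into normal growth, impaired growth and no growth. Thinning must exceed the spread among controls.
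4. For each affected segment, I will take its far boundary minus its near boundary, both measured from the producer's edge. Complete and partial inhibition get separate totals.
5. I will flag better growth near the producer than beyond it, recording whether it is continuous or consists of isolated colonies that might be resistant variants.
6. Flagged isolates remain candidates and get repeated with fresh inoculum and the stroke reversed. Inhibition should recur at a similar distance, whereas depletion tracks the stroke. Serial dilutions of culture extract could support the presence of an inhibitor.
7. I will assign "inactive under these conditions" only when the whole streak matches its control, and then run the enrichment.

Evidence for this pattern is narrow, so only the plates can tell me whether our collection shows it. If it does, I won't infer greater potency or a shared mechanism from it. Wherever a single clearing starts at the producer and normal growth follows, the spreadsheet value can stand.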